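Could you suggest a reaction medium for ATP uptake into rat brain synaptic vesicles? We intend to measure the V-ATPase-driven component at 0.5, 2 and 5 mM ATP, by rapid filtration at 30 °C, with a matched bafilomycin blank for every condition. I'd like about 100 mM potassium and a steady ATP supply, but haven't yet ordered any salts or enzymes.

Most people would worry first about ATP entering contaminating mitochondria, but your blanks subtract that. I would think about the anion accompanying all that potassium. An ingredient included merely to complete a recipe can, through sheer abundance, turn a slight side effect into substantial inhibition. Mouthwash offers an example: its antiseptic cetylpyridinium works less well alongside benzoate preservative, probably because less remains free.

If you default to KCl, chloride could be your benzoate. Uptake would read low, by different amounts along your ATP series, and you might conclude that these vesicles hardly transport ATP.

I am extrapolating from bovine chromaffin granule vesicles, so this needs testing in yours. Their preferred chloride concentration is around 5 mM at 1 mM ATP and increases as ATP does, although the reason is unknown. At 100 mM, uptake is essentially gone with roughly two-thirds of the potential signal remaining, so a failing driving force doesn't explain it.

Order potassium gluconate and KCl, and blend them to give 0, 2, 5, 10, 20, 30, 50 and 100 mM chloride. Add magnesium as acetate, and maintain ATP with creatine phosphate and creatine kinase. Leave sulfate, phosphate and phosphoenolpyruvate off the order, because each inhibits the bovine system. Then run the whole series at all three ATP concentrations, with parallel oxonol V measurements of potential, and choose chloride separately for each.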